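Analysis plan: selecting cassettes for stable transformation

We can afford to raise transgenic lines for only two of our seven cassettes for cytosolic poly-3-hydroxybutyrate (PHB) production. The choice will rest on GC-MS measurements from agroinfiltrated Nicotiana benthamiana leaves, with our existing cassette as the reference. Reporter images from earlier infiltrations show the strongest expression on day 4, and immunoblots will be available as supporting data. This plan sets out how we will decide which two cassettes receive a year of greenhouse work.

Selection will use polymer content on day 13, following a second infiltration. We will not take the harvest date from the reporter images. Cytosolic PHB can still be undetectable at peak expression, so an early screen could leave us choosing among seven sets of background noise.

Each cassette and a pathway-free control will have about ten biological replicates, infiltrated with P19 at matched densities. The marked areas will receive identical, freshly prepared mixtures on day 5. On day 13 we will score damage, then weigh and freeze the samples.

No selection will proceed unless the reference exceeds both the control and the quantification limit. If it fails, the screen will be declared uninformative. Otherwise, we will advance the two cassettes with the highest mean PHB per gram, reporting uncertainty and damage for each. A blank harvest-day immunoblot will not disqualify a cassette, since polymer can outlast detectable enzyme.

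The best harvest day is not established, and we will move it earlier only if a pilot shows measurable polymer. Yields in stable lines will need their own confirmation.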